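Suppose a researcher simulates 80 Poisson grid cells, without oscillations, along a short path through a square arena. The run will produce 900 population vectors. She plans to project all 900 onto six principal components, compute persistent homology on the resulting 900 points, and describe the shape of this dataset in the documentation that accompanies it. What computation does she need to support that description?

A hasty review would demand separate barcodes for highly active and randomly chosen moments, and would thereby describe subsets that she never asked about. To see why, follow the data.

At each time t, position sets the cells' rates, and Poisson sampling turns those rates into a count vector x(t). The dataset is X = {x(1), …, x(900)}. If P is the projection and S is the retained set of vectors, the barcode is B(P(S)).

When S is smaller than X, the result can depend on how S was chosen. Random selection gives non-oscillating Poisson cells a clearer torus than selecting their most active vectors, whereas open-field rat grid recordings show the reverse. That matters when time points are discarded before judging a torus or ranking datasets.

Here S = X. Taking the 900 most active vectors, or drawing 900 without replacement, returns exactly the same cloud and therefore the same barcode.

She should compute it once, inspect it for two long H1 bars and one long H2 bar, and report it with the projection and distance used.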